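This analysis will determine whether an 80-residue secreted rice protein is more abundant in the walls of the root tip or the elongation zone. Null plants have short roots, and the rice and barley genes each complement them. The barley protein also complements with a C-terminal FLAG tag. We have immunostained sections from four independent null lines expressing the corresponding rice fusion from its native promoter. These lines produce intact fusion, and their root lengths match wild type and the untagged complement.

We will analyze the rice fusion directly. A tag that spares one small protein can inactivate its ortholog without altering its location, which matters when the only evidence of activity is borrowed from the other species. Here the very fusion being imaged rescues the null, so no alternative construct or barley surrogate is needed.

For each root, we will measure mean wall intensity in both zones and subtract the corresponding background from untagged controls. We will average the paired differences within each line, then report the mean across lines with its 95% confidence interval.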